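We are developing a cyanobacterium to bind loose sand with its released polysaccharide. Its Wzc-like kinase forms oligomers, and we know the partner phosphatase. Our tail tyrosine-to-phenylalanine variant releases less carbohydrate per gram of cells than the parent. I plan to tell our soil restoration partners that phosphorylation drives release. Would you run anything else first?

That report could have the direction backward. Tail hydroxyls can link kinase subunits, so removing them may loosen the oligomer just as phosphorylation would.

Preserve the tyrosines and make three strains: one with the kinase's Walker A lysine changed to alanine, one lacking the phosphatase, and one with both changes. Measure released carbohydrate against the parent, checking kinase levels and phosphotyrosine by blot. Your claim is supported if kinase inactivation lowers release and phosphatase loss raises it. The opposite indicates inhibition. Either way, expect the combined strain to follow the inactive kinase.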